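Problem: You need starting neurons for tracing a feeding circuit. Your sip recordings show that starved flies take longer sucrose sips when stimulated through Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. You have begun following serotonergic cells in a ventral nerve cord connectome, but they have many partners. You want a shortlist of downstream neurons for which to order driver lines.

Check first: Your starting set may be incomplete. This genotype can also express in a few brain cells in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. Judging by location, the SEL cells could be known sugar-responsive neurons. If they cause the long sips, a shortlist built solely from the cord could miss the circuit altogether.

Remedy: Stain several flies of the recorded genotype for serotonin and the effector's tag, and count labeled cells in both clusters. Unless these are empty, log the phenotype as belonging to cord, SEL and PLP neurons jointly. Trace from all three groups, adding a brain dataset, and keep their partner lists separate.

Before ordering many stocks, repeat the starved-fly assay with a selective SEL driver, or with the remaining brain expression removed. Favor the cord list only if sips still lengthen when imaging shows no brain labeling.

Limits: A feeding role for these SEL cells is unproven, so keep the other candidates. If you change drivers, stain again, because the leftover cells may differ.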